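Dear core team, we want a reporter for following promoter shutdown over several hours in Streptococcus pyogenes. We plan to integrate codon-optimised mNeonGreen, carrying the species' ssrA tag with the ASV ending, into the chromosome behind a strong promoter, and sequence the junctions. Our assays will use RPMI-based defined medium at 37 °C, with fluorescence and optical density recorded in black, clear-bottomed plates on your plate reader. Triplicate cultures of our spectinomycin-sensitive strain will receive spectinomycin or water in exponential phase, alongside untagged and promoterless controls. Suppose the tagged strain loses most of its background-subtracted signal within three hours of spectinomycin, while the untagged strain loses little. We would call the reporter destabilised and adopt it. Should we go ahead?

A fall in fluorescence after translation stops could reflect proteolysis, but it could also reflect the conditions around the fluorophore. Streptococcus pyogenes produces lactic acid, and sufficient acidification dims mNeonGreen. However, the untagged strain carries the same fluorophore in the same medium with the same drug. If it stays bright, acidification, photobleaching and oxygen supply are poor explanations for a large loss confined to the tagged strain.

Dilution by growth does not explain the result either, since division does not reduce the total fluorescence in a well. Lysis or settling should affect both strains similarly and would probably show in the optical density. Background from the cells and from riboflavin in the medium matters more for a dim, tagged reporter, but the promoterless control measures it, and a strong promoter should provide room to see a decline.

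Spectinomycin might not stop translation completely, although the strain is sensitive and the water control will show how strongly growth is arrested. Residual synthesis, like continued maturation of existing protein, would add fluorescence and tend to hide degradation. Whether the ASV ending is recognised efficiently in this species is a fair question, but it is exactly what the comparison tests.

Finally, arresting translation can alter protease abundance and competition from other substrates, so the decay rate may differ in growing cells. That would matter if the chase were used to assign an exact half-life or reconstruct rapid transcriptional changes. It is much less threatening to the claim that the tag destabilises the protein enough to follow shutdown over several hours.

Go ahead as planned. If the tagged strain loses most of its signal while the untagged strain retains it, tag-dependent degradation is very likely the cause, and the risk of being misled by adopting the reporter for this purpose is low.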